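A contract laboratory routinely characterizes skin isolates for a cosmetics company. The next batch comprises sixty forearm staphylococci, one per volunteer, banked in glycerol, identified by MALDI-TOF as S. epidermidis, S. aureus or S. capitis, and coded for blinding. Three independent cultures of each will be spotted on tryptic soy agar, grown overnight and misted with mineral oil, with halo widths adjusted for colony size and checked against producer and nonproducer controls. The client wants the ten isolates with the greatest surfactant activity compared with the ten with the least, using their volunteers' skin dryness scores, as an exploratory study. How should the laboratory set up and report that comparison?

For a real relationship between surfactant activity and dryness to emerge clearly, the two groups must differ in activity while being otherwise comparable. That makes it worth asking whether a strong producer could be scored as weak. Oil misting registers only surfactant that has left the colony and crossed the plate. This is a fair comparison when every strain makes the same compound, but sixty staphylococci from three species probably make blends of differing solubility. A narrow halo could mean either little activity or plenty that barely moves. Repeating the assay cannot separate those readings, and the size of the risk is unknown.

Selection should therefore wait until the colonies themselves have been tested. For each coded culture, the laboratory should make a water extract from a standard amount of unsprayed growth and measure how widely a drop spreads on Parafilm, relative to water and SDS. Isolates whose two ranks conflict should be retested. The client should receive both rankings, with halos described as reach across agar and drops as extractable activity. The ten highest and lowest by drop spreading then form the exploratory dryness comparison, with each isolate's species shown.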